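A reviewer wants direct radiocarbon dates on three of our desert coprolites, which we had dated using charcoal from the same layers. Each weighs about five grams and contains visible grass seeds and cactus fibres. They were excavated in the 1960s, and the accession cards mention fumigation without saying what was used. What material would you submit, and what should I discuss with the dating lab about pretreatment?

Submit grass seeds from each coprolite's interior, ideally 10 to 20 mg per specimen, since they represent one season's growth and clean up better than bulk faeces. Cactus fibres are a good fallback. Pick them dry and keep a reserve.

Most fumigants are volatile, so petroleum carriers and unrecorded consolidants are the bigger concern, as both make dates too old. Send the lab the cards and ask about FTIR screening, then sequential solvent washes, such as hexane, acetone and methanol, before a gentle acid-base-acid treatment. Confirm their minimum weight, because uncharred seeds lose considerable mass, and warn them of possible arsenic or mercury.

Dating seeds and fibres separately from one specimen makes a useful check. Dates younger than the charcoal wouldn't be surprising, given how long dead wood survives in deserts.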